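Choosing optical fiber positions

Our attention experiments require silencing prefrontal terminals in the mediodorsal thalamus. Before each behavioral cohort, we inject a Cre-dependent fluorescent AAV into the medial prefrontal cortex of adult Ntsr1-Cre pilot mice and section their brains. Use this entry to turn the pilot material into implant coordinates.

1. Confirm the founder line, because labs report conflicting prefrontal patterns. GN220 can label sparse layer 5a cells that densely innervate accumbens, skipping layer 6. A line listed as GN209 labels predominantly layer 6 corticothalamic cells.
2. Counterstain your pilots regardless, because the founder explanation is untested. FoxP2 marks layer 6, and layer 5a separates the calbindin and Ctip2 bands.
3. Immunostain the reporter, count cells, and image both accumbens and thalamus, because weak labeling can hide projections.
4. Implant only over verified thalamic axons, or the light may silence nothing.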